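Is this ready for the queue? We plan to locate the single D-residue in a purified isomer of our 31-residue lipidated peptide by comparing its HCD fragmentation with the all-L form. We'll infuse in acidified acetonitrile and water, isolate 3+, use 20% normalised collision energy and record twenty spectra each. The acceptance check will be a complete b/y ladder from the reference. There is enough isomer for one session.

Best answer: Not quite, because your acceptance check tests something other than what you need. It shows that one sample can be measured, whereas your result depends on two samples measuring differently. A method can pass the first test perfectly and fail the second, and no inspection of the reference will warn you.

That is what happens with the 3+ precursor of this peptide. It fragments well, so you would pass your check, but its fragments don't disclose where the D-residue is. You would use up the isomer and might decide that it had no central D-residue at all. The reason for this behaviour is unknown.

Change the isolation to 4+, and keep your energy and replicates. Match fragments within 10 ppm, keeping their charges separate, and normalise each to the total matched intensity. For the doubly charged y ions, plot isomer minus reference and t-test the differences. Independent reference runs should differ by about zero.

Look for the largest significant increase, which comes from cleavage roughly one or two bonds to the C-terminal side of the inversion. For y(n), your candidates are residue 31 − n and the one before, reported as a window of about three. Even with 4+, expect this only for sites around 11 to 21, so report a flat profile as unresolved.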